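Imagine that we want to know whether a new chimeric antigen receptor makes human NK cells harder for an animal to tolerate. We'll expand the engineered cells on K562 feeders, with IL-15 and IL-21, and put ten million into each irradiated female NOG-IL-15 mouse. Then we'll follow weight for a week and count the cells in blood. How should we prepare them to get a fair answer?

A hasty reading would blame any early weight dip on the receptor. Yet ordinary NK cells, straight from that culture, make these mice lose weight transiently, sometimes drastically, depending on the donor. Washing and resting prevents this without sacrificing engraftment. For engineered cells, that's our starting point: wash, then give two final days with no cytokines. Labs don't all get the same result, so we'll pilot rested against unrested cells, following weight and blood counts. If resting holds up, we rest both the engineered cells and their donor-matched, unmodified controls.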